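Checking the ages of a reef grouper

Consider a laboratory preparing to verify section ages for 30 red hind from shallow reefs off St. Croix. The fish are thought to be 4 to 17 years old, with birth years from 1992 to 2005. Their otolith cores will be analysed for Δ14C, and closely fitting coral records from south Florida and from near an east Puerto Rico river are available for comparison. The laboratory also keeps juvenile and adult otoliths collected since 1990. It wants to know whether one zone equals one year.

The level of the reference matters more than the closeness of its fit. North Caribbean red hind mostly read below both of these corals, with the following consequence:

Estimated age − true age ≈ −(reference Δ14C − local known-age Δ14C) / |slope|.

Florida's excess of about 5‰ in the 1990s thus removes about two years from an age. If that gap arises from regional seawater, as it probably does, a nearer coral might seem safe. Yet the east Puerto Rico record is also high, despite freshwater's ability to lower Δ14C. It may be an accurate record if its own water was enriched, or an unrepresentative one if sampling a single colony in selected years skewed it. Location cannot be trusted to give even the sign of an offset.

First, select 8 to 10 age-0 otoliths and adult edges formed across 1992 to 2005. Edges can be obtained by milling the ridges alongside the sulcus to about 0.2 mm. Assign every sample the midpoint of its growth interval.

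Second, calculate the residuals as otolith minus coral. Divide their mean and its confidence limits by the absolute slope, and examine them for change through time.

Third, where the offset is more than about a year or shows a trend, try a local series. Enlarge the known-age set, regress Δ14C on formation date and add 95% prediction intervals. A regional otolith series supports red hind ages to roughly 15 to 20 years, provided that the juveniles inhabit the water it represents.

Finally, place each core at capture year − zone count + spawning fraction of the year + half the years within the core. Compare sums of squared residuals with ages unchanged and displaced by one, two and three years either way. A minimum without displacement supports the counts, though a one-year bias survives as a possibility if the adjacent sum is nearly equal.

This laboratory should budget for a local otolith series, and adopt either coral only if it passes the known-age comparison.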